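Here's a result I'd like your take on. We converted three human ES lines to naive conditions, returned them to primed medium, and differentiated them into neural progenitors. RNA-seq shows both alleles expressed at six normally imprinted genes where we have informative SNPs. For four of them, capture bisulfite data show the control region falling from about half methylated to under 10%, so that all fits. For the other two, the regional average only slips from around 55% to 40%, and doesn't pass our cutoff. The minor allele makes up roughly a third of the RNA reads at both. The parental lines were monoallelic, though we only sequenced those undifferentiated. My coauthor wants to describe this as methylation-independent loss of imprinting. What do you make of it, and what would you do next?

I wouldn't call it methylation-independent yet. My first suspicion is that those two averages hide a demethylated core among unchanged CpGs. Plot individual CpGs, including any covered between or just beyond the annotated intervals, since catalogued boundaries can miss part of a DMR. Check that the capture covers the germline DMR, and rescore that alone, line by line, using the same boundaries throughout. Split reads by allele where possible, since loss in a subset of cells could also give a modest drop and unequal expression.

The other serious possibility is that these genes are normally biallelic in neural progenitors, perhaps through another promoter. Differentiate the parental lines without naive conversion and measure allelic expression and methylation. If they are biallelic too, this is tissue-specific imprinting.

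If they stay monoallelic, test clones from the converted lines. Biallelic expression with intact germline and secondary DMRs would support your coauthor. Meanwhile, write "biallelic expression with modestly reduced regional methylation."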